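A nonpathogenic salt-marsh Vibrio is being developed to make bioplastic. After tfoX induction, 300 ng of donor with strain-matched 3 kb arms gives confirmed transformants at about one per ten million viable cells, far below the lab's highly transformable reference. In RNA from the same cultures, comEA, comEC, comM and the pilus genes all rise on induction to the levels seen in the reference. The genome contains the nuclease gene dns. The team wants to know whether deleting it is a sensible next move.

A resistant colony appears only when a cell makes its competence machinery, meets intact donor, and takes up and integrates that donor. As a rough model,

frequency ≈ C × D × R,

where C is the competent fraction, D is the chance that intact donor reaches a competent cell, and R is the chance of subsequent uptake and integration. Counts reveal only the product. Removing a nuclease mainly raises D, so it may accomplish little when C is tiny.

C can be tiny despite tfoX induction, because comEA, comEC and comM also require QstR, a regulator often tied to quorum sensing. When those genes stay quiet or have not been measured, co-expressing tfoX and qstR is worth trying before any deletion.

Here, those very genes reach the levels of a strong transformer. QstR is evidently doing its job, so there is no reason to supply more or to alter quorum sensing. That leaves D and R. Long, matched arms remove an obvious cause of low R, making D the sensible target. The team should proceed as planned.

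1. Incubate donor with culture supernatant and with sterile medium, and compare samples over time on a gel. Faster loss in supernatant supports nuclease activity.

2. Delete dns and confirm the deletion by PCR.

3. Induce tfoX in replicate cultures of the parent, mutant and reference. Give each 300 ng of its matched donor, and include controls without DNA.

4. Divide resistant colonies by viable cells, correcting for dilution, and compare log frequencies. Report an empty plate as below one divided by the viable cells screened.

5. Keep the mutant if transformation improves while growth and polymer yield hold. Measure co-transformation of an unselected edit before attempting several edits together.

If C and R are unchanged, the mutant-to-parent ratio estimates how much Dns was costing.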